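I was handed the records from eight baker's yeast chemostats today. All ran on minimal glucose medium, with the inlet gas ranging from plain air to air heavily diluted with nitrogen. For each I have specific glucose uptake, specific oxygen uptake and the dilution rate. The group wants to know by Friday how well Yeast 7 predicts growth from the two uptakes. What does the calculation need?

Cultures taking up much glucose and little oxygen must ferment, which yields little biomass. Yeast 7 partly escapes that penalty through a loop involving an unsupported mitochondrial aspartate transporter, so fixing both uptakes will still overpredict my oxygen-poor vessels. I will also set the bounds of r_1117 to (0, 0) in all eight, then maximize growth. If an excess persists only at high glucose-to-oxygen ratios, I will hold growth at its optimum, minimize total absolute flux and trace the surviving loops. ATP maintenance comes afterward, since tuning it cannot repair the network.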